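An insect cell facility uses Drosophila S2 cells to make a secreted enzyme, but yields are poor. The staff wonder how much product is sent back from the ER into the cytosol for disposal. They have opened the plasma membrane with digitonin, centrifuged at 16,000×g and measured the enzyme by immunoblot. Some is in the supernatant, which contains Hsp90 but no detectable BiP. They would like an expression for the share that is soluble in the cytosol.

Start from where the enzyme can be. Let F be the free protein extracted, V the protein in small vesicles and membrane fragments, and P everything that sediments with the cell bodies.

A secreted enzyme travels from ER to Golgi inside carriers too small to pellet reliably at 16,000×g. The first supernatant therefore contains S1 = F + V. Since V cannot be negative, S1 is an upper bound on F. Missing BiP shows that the ER has not ruptured appreciably, but says little about V, because BiP largely stays behind when cargo departs.

One measurement cannot determine two unknowns, so separate them physically.

1. Titrate digitonin for S2 cells, starting from 0.01% in 100 µl of isotonic buffer per two million cells, for 10 minutes on ice.
2. Centrifuge at 16,000×g for 10 minutes at 4°C. Keep pellet P1 and a sample of S1.
3. Centrifuge the rest at 100,000×g for 30 minutes at 4°C. This moves V into pellet P2, leaving supernatant S2 as the estimate of F.
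4. Blot all fractions. The final supernatant must retain Hsp90 and lack BiP, PDI and a vesicle marker such as the fly counterpart of ERGIC-53.
5. Incubate both supernatants with trypsin, initially 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. F is digested either way, whereas enclosed enzyme needs detergent.

After correction for cell equivalents, the total is the sum of the three final fractions, which gives:

**Soluble cytosolic share = final supernatant / (final supernatant + P1 + P2).**

V could be minor or nearly all of S1. The supporting evidence is qualitative and from one human cell line, so measure it here. The expression excludes cytosolic aggregates and surface-bound enzyme, which require protease protection and flotation of the pellets. Finally, F may include enzyme that never entered the ER, so look for signal peptide cleavage before calling it retrotranslocated.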